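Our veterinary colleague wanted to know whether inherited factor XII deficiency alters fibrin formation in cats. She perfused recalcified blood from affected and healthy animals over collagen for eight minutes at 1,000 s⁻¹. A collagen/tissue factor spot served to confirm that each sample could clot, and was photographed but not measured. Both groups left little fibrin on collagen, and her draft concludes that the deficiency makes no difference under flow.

The conclusion is premature, because healthy blood produced too little fibrin for a deficit to show. The unmeasured photographs are the better place to look. Although tissue factor (TF) is expected to bypass factor XII, fibrin on a TF coating can still rely partly on it during short runs at arterial shear. Losing factor XII can then remove more fibrin there than on collagen alone.

She should promote collagen/TF to her primary surface. After thresholding above platelet-bound fibrinogen, she should calculate mean healthy coverage minus mean deficient coverage for each coating, then subtract the collagen difference from the collagen/TF difference. Both baselines belong in the paper, with no percentages calculated from values near background.

This reasoning comes from limited human evidence on which laboratories differ, so it needs checking in cats. She can run healthy blood with and without corn trypsin inhibitor, starting at 40 µg/mL at collection and confirming that it inhibits the feline enzyme. If fibrin is unaffected, she should retitrate TF so that untreated deposition falls mainly between four and eight minutes, and test again.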